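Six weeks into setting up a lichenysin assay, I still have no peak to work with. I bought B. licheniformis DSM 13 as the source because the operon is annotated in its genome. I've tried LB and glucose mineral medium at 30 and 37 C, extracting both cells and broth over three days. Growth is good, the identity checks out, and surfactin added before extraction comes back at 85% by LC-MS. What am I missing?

The strain is probably the problem. DSM 13, the type strain, carries the operon but can give no detectable lichenysin in either cells or broth, while other B. licheniformis isolates make it readily. The cause is unclear, and trace production is possible. Your 85% recovery says the extraction works, so I'd stop varying conditions.

First, check that your method covers lichenysin, which is about 1 Da lighter than surfactin and would be missed by surfactin transitions. Search any full scan data for protonated ions at m/z 1007.7, 1021.7 and 1035.7, and sodium adducts 22 higher.

Then buy a lichenysin standard or request a strain with published MS evidence of production, ideally with some extract. Run it beside DSM 13, and if only the new material gives a peak, make that your source. Failing that, screen a dozen B. licheniformis isolates by drop collapse and confirm by LC-MS. Meanwhile, you can keep developing the assay with surfactin.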